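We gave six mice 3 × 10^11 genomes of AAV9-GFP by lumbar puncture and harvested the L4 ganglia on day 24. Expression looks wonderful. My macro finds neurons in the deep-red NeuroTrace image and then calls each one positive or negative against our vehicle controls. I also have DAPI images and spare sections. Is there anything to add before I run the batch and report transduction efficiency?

Your macro could skip some of your brightest neurons, because at this dose they can lose NeuroTrace staining. Lay its outlines over unsaturated GFP images and mark unoutlined positive cells with neuronal size, shape and a nucleus. Add that number to both your positive count and your total. Show each mouse's percentage before and after, since this adjustment is unvalidated and may be small. Then stain the spares with hematoxylin and eosin and grade them blind, from normal through increased mononuclear cells to nodules replacing neurons. With lesions present, your efficiency applies only to surviving neurons.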